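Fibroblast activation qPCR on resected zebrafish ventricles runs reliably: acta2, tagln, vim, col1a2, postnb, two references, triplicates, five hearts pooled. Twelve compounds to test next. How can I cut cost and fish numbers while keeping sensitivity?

I would cut the panel to postnb, col1a2 and both references. Fibroblasts in resected zebrafish ventricles induce postnb with little or no rise in acta2. Both acta2 and tagln report smooth muscle and other cells, while vim is broadly expressed, so they usually add little sensitivity to fibroblast activation. Confirm in your existing data that the retained pair best separates sham from injured. Moving to duplicates, if replicates agree within about 0.3 cycles, takes you from 21 wells per sample to eight.

To save fish, pilot single ventricles with a low-input RNA kit, eluting in 10 to 15 µl. Individuals vary more than pools but give more statistical information per animal. Six singles instead of three pools of five saves 60% of the fish, although extractions double. Use pairs if yield is poor, and set the final number from the pilot variance, since six will generally detect only large effects.

Screen at one tolerated dose and your established peak time point. Test about four compounds per surgery batch against a shared vehicle group twice the size of each treatment group, randomising after surgery and including only a few shams.

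Bank the spare cDNA so you can run the full panel, plus fn1a, on hits. Don't count an acta2 rise alone as activation, since a compound that blocks regeneration may induce it in other cells. Confirm hits in a fresh cohort with histology and a fibroblast marker, because lower bulk expression can mean either fewer fibroblasts or less activation.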